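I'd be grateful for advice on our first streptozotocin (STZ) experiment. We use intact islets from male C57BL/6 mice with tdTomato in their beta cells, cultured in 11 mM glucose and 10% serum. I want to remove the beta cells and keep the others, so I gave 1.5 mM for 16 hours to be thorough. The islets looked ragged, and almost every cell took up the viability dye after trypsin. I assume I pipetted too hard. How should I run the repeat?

The dose is the likeliest explanation. Uptake through GLUT2 makes it natural to expect non-beta cells to survive, but in intact islets that holds only over a narrow range. Expect selective loss around 1 mM and almost complete death at 1.5 mM. It is unresolved whether the other cells are poisoned directly or die as the islet collapses. Measure both populations across doses as follows.

1. Rest the islets for 24–48 hours and allocate 70–100 to each condition.
2. Give vehicle or 0.5, 1.0 or 1.5 mM STZ, dissolved just before use, for 16 hours.
3. Include another 1.5 mM dish with 10 micromolar olaparib, present from three hours before STZ onward. This PARP inhibitor should prevent the death and show that your assay can detect protection.
4. Photograph the islets before dispersal. Disintegration at this stage cannot come from your trypsin step.
5. Save each supernatant, which holds shed dead cells, and add it to the corresponding trypsin-dispersed islets.
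6. Add counting beads and a viability dye that outshines beta-cell autofluorescence.
7. Gate out debris and beads, then count living tdTomato-positive cells, living negative cells and all dead cells. Leave the dead untyped, because dying beta cells lose their colour.
8. Convert the counts to percentages of all cells, dead included. For each living type, divide the treated percentage by the vehicle percentage to estimate survival. Use the beads to confirm similar recovery.
9. Pick a dose that reduces beta survival while non-beta survival stays near one. If both fall, go lower, even though some beta cells will remain.

Do not switch to cytokines expecting a cleaner result, as they can kill both populations too. Also treat these concentrations as starting points, since they rest on little replication. Repeat the series with independent isolations, and titrate afresh for human islets, dispersed cells or shorter exposures.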